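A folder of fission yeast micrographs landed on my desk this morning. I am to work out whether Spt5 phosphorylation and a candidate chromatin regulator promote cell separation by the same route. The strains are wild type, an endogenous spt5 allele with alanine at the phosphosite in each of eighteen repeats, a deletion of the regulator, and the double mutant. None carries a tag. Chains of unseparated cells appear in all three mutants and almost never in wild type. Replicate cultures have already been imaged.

I should run the standard four-genotype comparison on these images. A shortened array would have required new strains, because lost repeats act as an extra mutation and can make a shared pathway look like two. Eighteen is the native count, however, so length has not changed.

I will score the single-mutant chain frequencies, a and b, with uncertainty across cultures. A double mutant near max(a, b) supports a shared route, one near a + b − ab fits independence, and one well above that shows synergy. If the intervals cannot separate these, I will say so.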